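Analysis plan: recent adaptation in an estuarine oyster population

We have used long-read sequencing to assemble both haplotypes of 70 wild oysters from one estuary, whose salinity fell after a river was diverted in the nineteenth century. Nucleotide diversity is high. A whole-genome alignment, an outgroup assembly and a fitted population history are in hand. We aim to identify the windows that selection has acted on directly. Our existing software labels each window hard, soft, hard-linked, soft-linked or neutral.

We will retrain before scanning, because favored alleles may still be spreading. Whatever the sequencing platform, an unfinished hard sweep resembles the flank of a finished one. Software trained only on fixation usually calls it linked, seldom soft, even when it is exactly centered.

The essential change is to add four classes: partial hard, partial soft and a linked counterpart of each. We will simulate about 2,000 regions for each of the nine classes under our fitted history. Sweeps will occupy the middle of 11 subwindows, or a random flanking subwindow for linked classes. Partial sweeps will end at frequencies uniform on 0.20 to 0.99, and soft sweeps will start at up to 0.20.

After applying our alignment masks and mispolarization rate, we will compute diversity, frequency-spectrum, linkage, iHS and SAFE summaries, normalize each across subwindows, group related rows and train a convolutional network.

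We expect to recover most partial hard sweeps with little loss elsewhere. Because findings differ between laboratories, we will first compare five-class and nine-class confusion matrices on held-out simulations.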